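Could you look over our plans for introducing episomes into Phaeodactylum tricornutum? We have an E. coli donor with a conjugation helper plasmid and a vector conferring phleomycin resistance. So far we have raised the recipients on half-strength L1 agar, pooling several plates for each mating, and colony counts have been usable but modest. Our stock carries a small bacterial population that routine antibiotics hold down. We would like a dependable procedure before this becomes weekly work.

I would use a single medium, ½×L1 agar with 5% LB, for raising the recipients as well as for mating them. Mineral agar looks the sensible choice for an alga with bacterial companions, but it costs you twice. It yields roughly half the cells, and those cells give roughly half the exconjugants even after you equalise their density. A small, controlled bacterial population is no reason to accept that loss.

**Beforehand.** For each litre, autoclave 450 mL water with 10 g agar. Once it reaches 50°C, stir in 500 mL sterile L1 and 50 mL LB. Make sure CEN6 and ARSH4 sit next to each other in your vector, since they work poorly alone or apart.

**Day 0.** Spread the diatoms on the supplemented agar and keep them lit at 18°C.

**Day 4.** Examine a sample for bacterial overgrowth, then adjust the harvest to 5 × 10⁸ cells/mL. Collect 50 mL of donor at OD600 0.8–1.0 into 600 µL SOC. Combine 200 µL of donor with 200 µL of diatoms on a fresh plate and give it 90 minutes of darkness at 30°C. Set up one control without donor and another with a vector lacking the maintenance region. Move everything back to growth conditions.

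**Day 6.** Transfer the cells to ½×L1 agar containing phleomycin at 20 µg/mL. Keep this recovery interval, because selecting straight after mating leaves almost nothing.

**Days 13–16.** Count colonies, expecting the control vector to be down a hundredfold or more. Passage the lines you want, test for surviving donors on LB at 37°C, and recover the episomes in E. coli from extracted DNA.

Support for the growth medium effect is narrow, and its mechanism is unknown. Running equal numbers of cells from each agar in your first week will show whether your stock responds. A heavily contaminated stock would need cleaning up first, followed by that same check.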